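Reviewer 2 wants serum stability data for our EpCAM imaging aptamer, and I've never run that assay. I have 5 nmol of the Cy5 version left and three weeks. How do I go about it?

Incubate the Cy5 aptamer in serum at 37 °C, run time points on a denaturing gel and measure the full-length band by fluorescence. It takes about three days and under 1 nmol, so you can do a pilot in week one and three independent runs in week two, with a week spare.

Use serum that matches your application, such as mouse for mouse imaging or human for clinical claims, and not heat inactivated. For human serum, run three donors separately, since nuclease activity can differ enough to shift a modified aptamer's half-life tenfold or more. Keep the same lots for all repeats.

Fold the aptamer as usual, then mix 10 µL of 10 µM stock with 90 µL of warm serum, which uses 100 pmol per serum per run. Keep it dark, ideally in a thermocycler with a heated lid. Take 10 µL at 0, 0.25, 0.5, 1, 2, 4, 8 and 24 hours into 10 µL of Tris buffer with 20 mM EDTA and 1% SDS, and freeze. Make time zero separately by adding aptamer to already stopped serum. Unmodified DNA often has a half-life of an hour to several hours, while modified aptamers may need 48 and 72 hour points. Add a 5 minute point if the pilot shows fast loss.

Digest the samples with 1 mg/mL proteinase K for 30 minutes at 55 °C, add an equal volume of formamide loading buffer and heat at 95 °C for three minutes. Load 1 to 2 pmol per lane on a 15% TBE-urea gel and scan in the Cy5 channel without saturating. Use Orange G for tracking, because bromophenol blue and xylene cyanol fluoresce in that channel. If lanes smear, load less or lengthen the digestion.

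Include serum alone, aptamer in buffer for 24 hours and, if yours is modified, an unmodified oligo to show that the serum is active (SYBR Gold will reveal it). If yours is 2′-modified RNA, the oligonucleotide of the approved aptamer pegaptanib is a useful benchmark for how harsh each serum is, if you can get it in time. Quantify only the full-length band, since fragments also carry dye.

Plot the percentage remaining relative to time zero for each serum, and fit a half-life if the decay is exponential. Give the reviewer a representative gel, the mean and SD, and the fraction intact at your imaging time, which is the number that best answers their concern.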